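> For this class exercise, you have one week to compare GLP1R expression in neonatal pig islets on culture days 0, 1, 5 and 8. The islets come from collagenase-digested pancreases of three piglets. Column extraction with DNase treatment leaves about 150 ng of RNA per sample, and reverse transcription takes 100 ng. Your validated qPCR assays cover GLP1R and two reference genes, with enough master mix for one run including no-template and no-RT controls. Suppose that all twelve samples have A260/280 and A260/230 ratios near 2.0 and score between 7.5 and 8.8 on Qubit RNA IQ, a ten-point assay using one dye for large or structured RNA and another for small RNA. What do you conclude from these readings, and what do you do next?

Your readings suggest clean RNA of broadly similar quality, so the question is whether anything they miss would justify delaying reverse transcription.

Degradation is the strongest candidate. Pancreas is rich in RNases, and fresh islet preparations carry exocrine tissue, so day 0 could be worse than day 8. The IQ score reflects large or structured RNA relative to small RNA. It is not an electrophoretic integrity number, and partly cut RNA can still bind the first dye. Would a damaged sample then score any differently from these? Most of the RNA is ribosomal, and its fragments can keep their hairpins after many cuts. Scores of 7.5 to 8.8 could therefore come from intact RNA or from badly broken RNA that remains folded. Their similarity cannot settle the matter.

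The likely damage also follows your comparison. Exocrine cells die away in culture, so days 0 and 1 face the most RNase in every piglet. Short amplicons and reference genes help, but transcripts do not all lose signal equally, and improving integrity could pass for rising GLP1R. I would treat those early samples as suspect until tested.

The absorbance ratios make inhibitor carryover unlikely, and DNase treatment with no-RT controls covers genomic DNA. You can conclude that the RNA is clean, with its integrity unconfirmed.

You have about 50 ng spare per sample, and high-sensitivity capillary electrophoresis needs only a few nanograms and an afternoon. Keep the stocks frozen and run all twelve on a Bioanalyzer or TapeStation before reverse transcription. Spend your single qPCR run on samples with distinct ribosomal peaks and similar integrity numbers, ideally 7 or above. If days 0 and 1 fail, compare days 5 and 8 and report early expression as unresolved.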